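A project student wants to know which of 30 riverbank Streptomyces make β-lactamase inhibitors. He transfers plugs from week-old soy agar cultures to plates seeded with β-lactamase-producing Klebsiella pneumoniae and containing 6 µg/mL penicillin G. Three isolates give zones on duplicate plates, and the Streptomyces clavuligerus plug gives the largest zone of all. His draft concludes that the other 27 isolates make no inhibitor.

Question 1. Does the large control zone justify his conclusion?

No. It shows that the plates detect abundant clavulanic acid. A weak producer may give nothing at 6 µg/mL, probably because the enzyme it leaves active can handle that little penicillin. Duplicate plates share the same limitation.

Question 2. What should he do before scoring the 27?

He should test all isolates on matched plates at 0, 6 and 60 µg/mL, made with 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of agar. Sterile plugs must give no zone, and the lawn must remain confluent. Since 60 is a provisional choice, a thinning lawn calls for titration to the highest dose that grows evenly.

Question 3. How should he interpret the possible patterns?

A zone only at 60 suggests a weaker or scarcer inhibitor, while penicillin-dependent zones at both doses suggest a more readily detected one. Both need confirmation by blocking nitrocefin hydrolysis. A zone at zero reveals an antibiotic that may mask an inhibitor. No zones anywhere means "not detected" for that medium, age and dose range.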